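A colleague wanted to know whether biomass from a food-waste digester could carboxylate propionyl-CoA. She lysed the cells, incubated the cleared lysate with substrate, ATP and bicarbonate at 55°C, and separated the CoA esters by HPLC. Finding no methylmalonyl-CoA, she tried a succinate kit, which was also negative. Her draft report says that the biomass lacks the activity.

Two such negatives can arise when hot lysate hydrolyzes newly made methylmalonyl-CoA before the mutase reaches it. The product becomes methylmalonate, which neither test detects. She should repeat the incubation with [¹³C]bicarbonate, stop portions at 0, 5 and 10 minutes without hot acid, dry them, and silylate with MTBSTFA for GC-MS. At the retention time of authentic methylmalonate, the labeled signal is m/z 290 minus roughly 0.24 times m/z 289. An increase that requires ATP and propionyl-CoA would overturn her conclusion. Spiking methylmalonyl-CoA into lysate at 55°C will show whether it really disappears.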